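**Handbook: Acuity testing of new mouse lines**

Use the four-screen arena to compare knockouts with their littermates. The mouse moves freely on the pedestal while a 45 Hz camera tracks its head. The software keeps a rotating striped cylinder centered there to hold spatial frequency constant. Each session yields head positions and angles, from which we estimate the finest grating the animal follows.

1. Center the cylinder on the average of the last 30 head positions. Immediate corrections can appear to loom, provoking jerks that move the cylinder and startle the mouse again.
2. Filter only the center, because rotation and scored head angles must keep their timing.
3. Lengthen the window with live mice until these repeating bouts cease. Dummies cannot startle, and the starting value rests on limited experience.
4. Keep that window for both genotypes, so that their stimuli match. Do not shorten it merely because tracking is clean, since the slowness is intentional.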